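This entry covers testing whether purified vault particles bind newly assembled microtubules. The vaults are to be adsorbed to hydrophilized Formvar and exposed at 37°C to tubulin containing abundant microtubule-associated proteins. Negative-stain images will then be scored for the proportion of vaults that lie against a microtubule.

Most people would give one short cold block and accept each contact as binding. That risks a false positive, because the film still catches microtubules without any vaults.

1. Adsorb vaults and similarly sized latex beads to separate grids, and treat them identically thereafter. The conclusion rests on this pairing.
2. Block on ice with 10% goat serum for 10 minutes, then 5% bovine serum albumin for 3 minutes, to coat the film. Dilute both in 20 mM Tris-buffered saline, pH 7.5.
3. Rinse in cold tubulin buffer and repeat the serum for 15 minutes at 37°C. Protect the sample with 1:100 protease inhibitors in both serum steps. Together, the blocks lessen sticking without ending it.
4. Before moving that repeat onto ice, confirm on empty grids that background falls equally far. Warmth is the default, but its advantage has not been demonstrated.
5. Add tubulin for 5 minutes at 37°C. Include a tubulin-only grid to identify particles that must be excluded.
6. Calculate each contact fraction, and record binding only when the vaults clearly surpass the beads.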